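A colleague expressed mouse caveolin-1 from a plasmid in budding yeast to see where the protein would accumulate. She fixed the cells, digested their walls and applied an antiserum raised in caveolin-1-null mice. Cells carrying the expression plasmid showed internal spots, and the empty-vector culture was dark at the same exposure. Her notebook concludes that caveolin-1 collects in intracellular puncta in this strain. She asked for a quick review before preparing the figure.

Her conclusion is sound, and she can prepare the figure.

A serum like this can mislead when the specimen contains relatives of the immunogen. Mice lacking one family member may still produce antibodies that bind the others, despite expressing those proteins themselves. If she were staining mammalian cells with scarce caveolin-1 and abundant caveolin-3, for example, a plausible pattern might belong to the relative. She would then need to measure the family members in those cells and test the staining genetically.

Her specimen, however, is budding yeast, which has no caveolin genes. The only family member present is the one she introduced, so there is no paralog to supply the spots. The dark empty-vector culture also shows that unrelated yeast proteins are not producing appreciable signal.

She should present both cultures with identical display settings, include a transmitted-light image and a scale bar, and state which promoter drove expression. The legend can say that mouse caveolin-1 forms intracellular puncta in yeast. Naming the compartment would take an ordinary co-stain with organelle markers.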